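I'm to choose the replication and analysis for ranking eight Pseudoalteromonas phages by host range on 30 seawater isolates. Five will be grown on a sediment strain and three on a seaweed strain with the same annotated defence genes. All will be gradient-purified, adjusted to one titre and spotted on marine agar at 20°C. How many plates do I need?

Unequal doses would be the obvious objection, but the titres will be matched. What won't be matched is where the samples come from, and a uniform assay doesn't reset biological material. Rat visceral fat responds to the hormone angiotensin II in culture if collected at midday, yet seems unresponsive if collected at lights-on, probably because a signalling protein is then scarce.

My equivalent of collection time is the producing strain. In Vibrio anguillarum, it can shift a phage's spot-test range from roughly 10% to 70% of a panel. An unchanged genome, CsCl purification and matching restriction-modification genes are no assurance against a shift. For Pseudoalteromonas this is only a suspicion, but if it holds, I'd rank one host's phages too low, and extra replicates would repeat the error.

So I'll first find two strains permissive for all eight, and grow each plaque-purified phage on both. Sixteen stocks spotted side by side on 30 lawns, in triplicate, makes 90 plates. I'll score clear, turbid and absent zones, compare each phage's two stocks to see whether the host matters, and rank phages only among stocks made on the same strain.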